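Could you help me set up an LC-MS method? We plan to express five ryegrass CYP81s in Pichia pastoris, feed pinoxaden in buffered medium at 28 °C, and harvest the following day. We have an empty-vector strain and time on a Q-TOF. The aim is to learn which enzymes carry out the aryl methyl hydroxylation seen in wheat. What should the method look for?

You want to detect a single reaction, but its product will spend many hours among living cells before you measure it. A product that can react again need not accumulate. If a later step is irreversible, the earlier compounds can all drain away through it.

Your first product is a primary alcohol. Yeast reductases can recover it from the aldehyde, but cannot be relied on once the acid forms. A method built around the wheat metabolite could therefore score a working enzyme as dead.

In day-long baker's yeast cultures, CYP81s that turn over pinoxaden give the acid with no detectable alcohol, probably because the P450 or host dehydrogenases continue the oxidation. For Pichia this is only a suspicion, so cover the whole route and sample at 1, 3 and 6 hours as well as at harvest.

Start from de-esterified pinoxaden, [M+H]+ 317.186, and search the medium for the alcohol at 333.181, the aldehyde at 331.165 and especially the acid at 347.160. Be ready for small peaks. Accept the acid if it exceeds the empty-vector background and is confirmed by fragmentation or a standard. Whole cells can also miss activity altogether, so test microsomes from any negative strain before you call its enzyme inactive.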